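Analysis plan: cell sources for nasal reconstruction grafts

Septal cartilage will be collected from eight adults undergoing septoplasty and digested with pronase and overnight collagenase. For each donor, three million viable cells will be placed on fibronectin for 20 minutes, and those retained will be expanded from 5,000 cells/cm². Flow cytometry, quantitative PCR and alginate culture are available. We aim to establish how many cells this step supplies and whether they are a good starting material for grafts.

A hasty analysis would expect too few cells and then mistake their cultured marker profile for progenitor enrichment. The articular attachment rate predicts 300,000 cells, and progenitor frequency predicts 30,000. Yet about half of a fresh septal digest can attach, because fibronectin binding is not confined to progenitors. CD49e staining does not predict the yield either.

1. We will forecast attachment as 0.55 × viable input, or 1.65 million cells, allowing 35–70% for donor variation.
2. We will divide by seeding density and order for the upper limit. That limit is 2.1 million cells, requiring 420 cm², or six T75 flasks per donor. Controls will need additional flasks.
3. Actual yield will be input minus the cells in the pooled supernatant and washes. Microscope counts will provide a cross-check, since lost cells would otherwise be scored as attached.
4. We will reserve an unsorted aliquot and retain the unattached cells. Every comparison will include all three populations at matched passage, and we expect similar overall growth.
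5. Surface markers will be measured before culture and at first passage. CD44 and CD90 become positive on most cells regardless of selection, so positivity will not count as enrichment.
6. All populations will undergo bone, fat and cartilage differentiation in parallel, because evidence conflicts on whether unattached cells are multipotent.
7. The primary outcome will be matrix production after 21 days in alginate, assessed by glycosaminoglycan content and staining within each donor. We will also measure type I and II collagen RNA, for which findings conflict.

Bulk attached cells have shown no matrix advantage, so we will use unsorted cells unless selection improves that outcome. Any progenitor claim will require low-density cloning and sustained proliferation.

These expectations rest on limited evidence that could miss a modest benefit, and other laboratories' results are mixed. We will recalibrate with our first digests and check consistency across donors.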